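"My positive control worked, so this negative is real," a yeast researcher might think. But a blot that readily shows phosphate added to the normal Chk1 protein can miss the smaller amount on a mutant. Finding it takes enriched protein and a phospho-specific antibody.

Fly biologists face something similar when their usual Notch reporter stains strongly signalling gut cells but misses weak activity in neighbouring stem cells, which another reporter detects. Both assays are adequate for vigorous responders and misclassify modest ones as incapable.

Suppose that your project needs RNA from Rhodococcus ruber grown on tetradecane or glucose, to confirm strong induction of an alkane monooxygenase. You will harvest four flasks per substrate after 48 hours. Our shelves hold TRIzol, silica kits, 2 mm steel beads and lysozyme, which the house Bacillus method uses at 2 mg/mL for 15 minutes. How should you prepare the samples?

The house method was also settled on a vigorous responder. Rhodococcus, like the mutant or the stem cell, is liable to score zero beside a healthy control, persuading you that its mycolic acids defeat lysozyme. Those cases call for better detection, but ours calls for more digestion, because this organism lyses reliably at a high dose.

1. Collect about 10 mg of wet cells and remove all liquid.
2. Resuspend in 100 µL of 40 mg/mL lysozyme, without SDS.
3. Incubate for one hour at 37 °C. Skip the steel beads, which rarely give intact RNA.
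4. Add the kit's lysis buffer and purify on silica. Do not substitute TRIzol, which performs badly after lysozyme.
5. Treat with DNase, check for distinct 23S and 16S bands, and include controls without reverse transcriptase.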